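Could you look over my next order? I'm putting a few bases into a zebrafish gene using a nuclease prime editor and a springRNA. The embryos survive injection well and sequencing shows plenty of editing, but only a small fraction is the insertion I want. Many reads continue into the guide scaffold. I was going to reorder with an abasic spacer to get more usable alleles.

Make the new guide a pegRNA, with about 13 nt of homology template between the scaffold and insert template. That should multiply your exact insertions severalfold, probably by guiding repair at the far junction. The spacer would reduce scaffold copying, but plan on no extra usable alleles from it, because that benefit from human cells has not clearly carried over to embryos. Evidence spans few sites, so inject old and new guides side by side and sequence about ten embryos apiece. Keep whichever gives more exact reads out of all reads, including unedited ones.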